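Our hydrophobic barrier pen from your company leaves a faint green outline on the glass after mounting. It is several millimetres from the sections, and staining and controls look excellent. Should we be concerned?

No, there's no need for concern. The outline is most likely just residue from the barrier, which can be tinted or faintly fluorescent and often stays on the glass after mounting. It is several millimetres from your sections and your controls look excellent, so you can image and analyse these slides as usual.

If you use a slide scanner or automated analysis, keep the outline outside the selected region so that it doesn't affect focus or exposure. For a fainter line next time, draw a single thin stroke and let it dry fully before adding buffer.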